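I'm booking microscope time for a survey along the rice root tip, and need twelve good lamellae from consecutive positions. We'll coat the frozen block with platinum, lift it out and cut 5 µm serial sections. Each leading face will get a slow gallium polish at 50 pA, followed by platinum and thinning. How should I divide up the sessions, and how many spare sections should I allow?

Both estimates depend on a step in which you smooth one surface by cutting in from another that has no protection. Unevenness at the entrance probably propagates along such a cut and survives in the coating applied over it. A fault like that is shared by every piece, so spares are poor insurance.

Serial cutting gives your sections uncoated tops, and your polish goes in through them. Even at 50 pA, you could end up with curtains, or thickness streaks, that leave holes in your series after hours of slow milling.

Build the schedule around capping the tops before polishing. After attachment, allow for about 20 seconds of organometallic platinum with the grid square to the injector. Polish through it with the grid square to the beam, at 1 nA, which should also save time. Then coat the faces for about 60 seconds at 10° and thin.

I can't give you a yield, because the gain is unmeasured and other groups have had mixed success. Book a pilot with a short cryo-TEM slot first. Confirm that the cap survives, that the polished faces are smooth and that the front platinum is free of voids, then set your spares from the usable fraction.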